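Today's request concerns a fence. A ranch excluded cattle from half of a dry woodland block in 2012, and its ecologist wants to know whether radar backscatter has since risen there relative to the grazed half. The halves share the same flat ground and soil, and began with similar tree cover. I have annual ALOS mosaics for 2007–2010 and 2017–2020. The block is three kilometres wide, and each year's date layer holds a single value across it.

Could the way the mosaics were assembled fake a difference here? That happens when the places being compared lie on different satellite paths, each with its own weather and provider adjustment. Moisture regression may then leave stripes, and I would need to screen all early–late pairs for unusual path combinations before compositing.

But one date per year means that both halves were always imaged on the same pass. No seam separates them, and any path-wide offset in decibels cancels when I subtract one from the other. The usual paired comparison will do.

For each year, I will average linear power within each half and calculate D = 10 × log10(fenced / grazed). My answer is the mean late D minus the mean early D, reported with the scatter among years. I will also plot all eight values to see whether the halves were already diverging.

This measures relative change only. With just one fence, I can describe this block, but I cannot generalise about cattle exclusion.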